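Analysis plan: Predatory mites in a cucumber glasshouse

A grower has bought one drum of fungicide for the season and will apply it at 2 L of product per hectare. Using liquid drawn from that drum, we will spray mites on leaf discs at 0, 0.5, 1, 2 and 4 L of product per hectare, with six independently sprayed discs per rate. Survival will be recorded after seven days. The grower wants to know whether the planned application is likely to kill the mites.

Rates will be calculated directly from the volume of product and reported in litres of product per hectare. A gap between labelled and actual content distorts a test when results are expressed per amount of active ingredient. Here the grower doses by product volume from the very drum being tested. Whatever its strength, it is the same in both places, so no chemical assay is needed.

We will mix the drum before sampling and keep dilutions stirred. At a deposit of 200 L/ha, the planned rate requires 10 mL of product per litre of spray. Routine disc weighings before, during and after spraying will confirm the deposit. Delivered rate will be the product's volume fraction multiplied by that deposit.

Mortality will be analysed by binomial regression, allowing for control deaths and extra variation among discs. The main result will be the excess mortality at 2 L/ha, with its 95% confidence interval. The 4 L/ha treatment will indicate what overlapping passes might do. Our advice will apply to this drum and to seven-day survival.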